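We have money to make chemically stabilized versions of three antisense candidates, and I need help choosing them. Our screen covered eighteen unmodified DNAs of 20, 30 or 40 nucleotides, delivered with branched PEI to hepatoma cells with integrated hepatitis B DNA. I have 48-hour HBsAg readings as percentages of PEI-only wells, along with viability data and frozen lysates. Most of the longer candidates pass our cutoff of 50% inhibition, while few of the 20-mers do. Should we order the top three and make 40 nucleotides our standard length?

Delay the order, because your ranking may largely reflect length. Branched PEI complexed with 30-40 nucleotide DNA can lower secreted HBsAg by about half without recognizing any target, which is enough to pass your cutoff. At 20 nucleotides the effect depends on dose. PEI-only wells miss it entirely, so a good short candidate could rank below an inactive long one.

1. Obtain non-targeting DNAs of 20, 30 and 40 nucleotides. Match the candidates' strandedness, backbone, dose and PEI-to-DNA mass ratio. Naked oligos and plasmid complexes cannot stand in for these.

2. Rerun the candidates beside their controls at several doses, including untreated wells. Do not count on dilution to remove the background at the longer lengths. Evidence for its size is limited and comes mainly from one cell line, so measure it in yours.

3. Calculate specific knockdown as 1 − T/C, where T is the candidate's signal and C is its matched control's. Suppose a 40-mer leaves 36% of untreated and its control leaves 45%. It scores 20%. A 20-mer leaving 52% against a control at 80% scores 35% and ranks higher, despite failing your original cutoff.

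4. Rerank on these scores. Keep T and C relative to untreated in the table, because the calculation assumes multiplying effects.

5. Measure target RNA, HBeAg and viability in the rerun. A candidate meant to degrade RNA should lower it relative to its control. Normal viability and HBeAg do not prove specificity, and you should not normalize to HBeAg until you have shown that it is stable.

6. Retest the leaders using another carrier whose non-targeting control stays near untreated. Confirm uptake with a fluorescent oligo.

Spend the money on up to three candidates that pass these checks, whatever their length. Order matching stabilized controls with them, since the background for modified backbones cannot be assumed from plain DNA.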